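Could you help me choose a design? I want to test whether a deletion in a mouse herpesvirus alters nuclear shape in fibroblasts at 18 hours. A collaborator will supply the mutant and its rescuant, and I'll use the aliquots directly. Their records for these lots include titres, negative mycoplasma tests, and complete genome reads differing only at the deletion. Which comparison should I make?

Borrowed strains can bring along mutations that shape a result. In W303 yeast, for example, a resident defect in BUD4 can determine, by an unknown mechanism, whether another mutation fully restores cell division. With herpesviruses, even a reputable laboratory's mutant and rescuant may differ by a dozen or more protein-altering changes, any of which might be mistaken for the deletion's effect. That's why attribution requires whole-genome sequences of the stocks used.

For that error to occur, though, the pair must differ somewhere else. Yours have been compared throughout, in the very lots you'll thaw, with no passage afterwards.

Make the ordinary comparison of mutant against rescuant at equal doses, with uninfected cells alongside and independent repeats. You need no further sequencing, and can attribute a reproducible difference to the deletion.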